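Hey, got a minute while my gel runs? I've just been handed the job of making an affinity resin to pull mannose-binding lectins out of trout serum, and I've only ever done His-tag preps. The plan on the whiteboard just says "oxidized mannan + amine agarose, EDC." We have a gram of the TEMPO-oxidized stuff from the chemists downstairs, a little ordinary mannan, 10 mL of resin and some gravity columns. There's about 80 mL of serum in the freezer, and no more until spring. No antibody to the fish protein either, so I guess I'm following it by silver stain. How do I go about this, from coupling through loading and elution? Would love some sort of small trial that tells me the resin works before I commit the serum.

I'd make two small resins first, because TEMPO converts mannose to mannuronic acid, and heavily oxidized mannan may couple well but bind lectin poorly. Ask the chemists for the degree of oxidation. Ordinary mannan is the safer ligand.

For the whiteboard version, rotate 0.5 mL of resin with 5 mg of oxidized mannan in 1 mL of 0.1 M MES, pH 5, with 20 mM EDC for three hours. For the other, treat 5 mg of ordinary mannan with 1 to 2 mM periodate for 30 minutes on ice in the dark, desalt, and couple to 0.5 mL of resin overnight at pH 7 with 50 mM cyanoborohydride (use the hood). Cap leftover amines on both with sulfo-NHS acetate, cap some bare resin as a control, and wash with 1 M NaCl.

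Test 100 µL of each with 0.5 mL of serum, working at 4 °C. Dilute the serum 1:1 in 20 mM Tris, 150 mM NaCl, 10 mM CaCl2, pH 7.4, spin it, and bind for two hours. Wash with 20 volumes of that buffer, elute with five volumes containing 200 mM mannose, then strip with 10 mM EDTA in calcium-free buffer. Avoid phosphate, which precipitates calcium.

On a reducing silver gel, look for mannose-eluted bands absent from the control, around 25 to 35 kDa for MBL. The control matters because trout serum has proteins that bind agarose itself. Confirm by mass spectrometry, using a compatible stain. If nothing appears, test ConA with calcium and manganese. Binding shows that accessible mannose is present, so try more serum. If ConA fails too, buy mannan-agarose.

If only the TEMPO resin does poorly and you're short of ordinary mannan, repeat its small trial with 30 mM CaCl2 during binding and washing. Extra calcium can partly restore human MBL's binding to oxidized mannan, though the trout protein may differ.

Scale the winner to 2 to 5 mL and load 20 mL of serum slowly, keeping the flow-through to reload. If the eluate is dirty, dialyze out the mannose and repeat on a smaller column. Aliquot the serum at the first thaw so the rest only gets refrozen once.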